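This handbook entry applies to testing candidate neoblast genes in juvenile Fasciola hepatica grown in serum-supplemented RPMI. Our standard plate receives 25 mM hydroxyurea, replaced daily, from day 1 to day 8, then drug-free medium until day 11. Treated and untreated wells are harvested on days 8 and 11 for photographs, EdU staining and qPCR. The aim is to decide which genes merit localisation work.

Worms can resume growing after this treatment while EdU-positive nuclei remain scarce.

1. Judge recovery by a final 24-hour EdU pulse against age-matched controls, because size misleads and the evidence for continued suppression is limited.
2. Advance candidates that fall and stay low alongside EdU, nanos and argonaute, because neoblast transcripts should not return without proliferation.
3. Require rebound only under a regimen where you have seen labelling return, because otherwise you may reject true neoblast genes. Pilot lower doses, shorter exposures and longer washouts to find one.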